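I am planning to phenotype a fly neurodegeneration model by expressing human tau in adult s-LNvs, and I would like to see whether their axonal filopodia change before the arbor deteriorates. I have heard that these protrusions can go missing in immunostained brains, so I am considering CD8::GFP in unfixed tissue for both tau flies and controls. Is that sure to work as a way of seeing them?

Yes, that is how to see s-LNv filopodia. Many can disappear after fixation and detergent immunolabelling despite an intact-looking arbor, and cytoplasmic labels can miss them even live. Dissect, mount in saline and capture native CD8::GFP immediately, matching reporter and delay between tau flies and controls. A share of what you see might be provoked by dissection or the reporter. Before trusting counts, score terminals blind through live, fixed and stained stages, with equally timed saline controls, where an increase would suggest a dissection artefact. Base your tau phenotype on fresh brains.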